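Recovering one thing from a preparation can quietly remove another.

The bacterial enzyme complex formate hydrogenlyase, purified without oxygen in an atmosphere containing hydrogen, stays active as a hydrogenase but sheds nearly all of one loose subunit. Hydrogen possibly weakens the contact.

A kinase captured on beads with its substrate probably loses its bound ADP. ATP alone then separates the pair, and the regulators of release look unimportant until ADP is put back. In both cases, handling passes for biology.

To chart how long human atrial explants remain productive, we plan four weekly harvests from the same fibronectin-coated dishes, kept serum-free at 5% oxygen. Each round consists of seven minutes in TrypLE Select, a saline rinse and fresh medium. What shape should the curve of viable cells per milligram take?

| Case | Step | Suspected or known loss | Misreading |
|---|---|---|---|
| Complex | Purification | Subunit | Never bound |
| Kinase | Capture | ADP | Barely regulated |
| Explants | Digestion | Coating | Tissue exhausted |

The curve may plunge after the first point, understating the tissue's productive life. Evidence is limited, and the failure may depend on the setup.

Without serum, even brief TrypLE exposure can leave a surface that emerging cells cannot grip, probably because its fibronectin is gone. As with ADP, restore it. After each harvest, rinse, cover dish and tissue with 10 µg/mL fibronectin in saline for 30 minutes, then feed. Confirm that cells spread outward before attributing any decline to the tissue.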